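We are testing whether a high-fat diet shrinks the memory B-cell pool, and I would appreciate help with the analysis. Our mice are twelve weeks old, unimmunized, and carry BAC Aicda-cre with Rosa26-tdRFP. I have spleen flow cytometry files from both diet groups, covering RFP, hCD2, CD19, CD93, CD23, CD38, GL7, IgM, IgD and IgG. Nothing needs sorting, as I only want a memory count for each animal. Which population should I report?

The usual first move is to count mature RFP⁺hCD2⁻ cells, but most could be naive cells labeled while developing, which survive a CD93 exclusion. A dietary effect on development could then resemble altered memory.

Reports of this background are inconsistent, so check every mouse. Divide the RFP⁺ fraction of T2 cells (CD93⁺CD23⁺IgM-high) by that of mature non-germinal-center cells. If labeling is steady and survival equal, a value approaching one means development explains nearly all the label. Report mature RFP⁺hCD2⁻CD38⁺GL7⁻ cells that are also IgM⁻IgD⁻IgG⁺, acknowledging that other memory cells go uncounted.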